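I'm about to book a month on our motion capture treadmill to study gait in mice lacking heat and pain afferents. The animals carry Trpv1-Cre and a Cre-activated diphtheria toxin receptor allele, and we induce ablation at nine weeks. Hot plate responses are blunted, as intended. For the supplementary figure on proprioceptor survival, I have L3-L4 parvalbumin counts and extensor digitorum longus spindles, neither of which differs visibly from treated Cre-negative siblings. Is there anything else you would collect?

Yes, collect tissue from the trunk. Although you ablate at nine weeks, the receptor was switched on wherever Cre had ever acted. That includes proprioceptors that expressed Trpv1 in the embryo and now innervate back muscles. Your leg muscle cannot reveal their loss. Eliminating half of all back proprioceptors would trim lumbar counts by about a twentieth, but mid-thoracic counts by nearly a third.

Add three panels, each with sibling controls:

1. Show parvalbumin neurons per T6-T9 ganglion, ideally confirmed with Runx3, beside your lumbar data.
2. Show the absolute number of innervated spindles and tendon organs in equivalent regions of erector spinae, using VGLUT1 and neurofilament.
3. Show VGLUT1 contacts on the somata and proximal dendrites of ChAT neurons in thoracic and lumbar cord, plotting median and lateral motor columns separately.

A deficit confined to back muscle and the median column indicates selective loss, and treadmill changes could then have a proprioceptive cause. How many cells this ablation kills is uncertain. A reporter cross, scored level by level, will estimate how many are vulnerable.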